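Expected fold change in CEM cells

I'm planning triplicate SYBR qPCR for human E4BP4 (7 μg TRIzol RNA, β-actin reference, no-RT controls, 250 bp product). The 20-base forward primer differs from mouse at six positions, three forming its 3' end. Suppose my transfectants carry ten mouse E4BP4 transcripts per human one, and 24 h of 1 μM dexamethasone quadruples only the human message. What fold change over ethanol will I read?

The result depends on whether the mouse transcript contributes to the signal. If both species amplified equally, you would go from 11 units to 14 and read only about 1.3-fold.

Your forward primer makes that very unlikely. Six mismatches in 20 bases greatly weaken annealing, and three consecutive mismatches at the 3' end leave Taq essentially nothing to extend. Even if the reverse primer matches mouse perfectly, one primer alone copies it only linearly, which is negligible beside exponential amplification. As a rough and generous allowance, suppose mouse cDNA registered a thousandth as well as human. The tenfold excess would add 0.01 units to each sample, giving 4.01/1.01, or 3.97, a difference well within the scatter of your triplicates.

With β-actin steady and amplification efficiency near 100%, the normalised E4BP4 Ct will come about two cycles earlier after dexamethasone. You will read about a fourfold increase over ethanol.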